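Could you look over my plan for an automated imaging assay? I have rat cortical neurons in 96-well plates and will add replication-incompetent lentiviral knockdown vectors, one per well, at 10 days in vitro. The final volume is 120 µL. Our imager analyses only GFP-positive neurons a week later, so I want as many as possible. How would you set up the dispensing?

Dispense hyaluronidase along with your vectors. By day ten, hyaluronan surrounding the neurons appears to obstruct delivery, so vector-only wells would yield fewer usable cells.

Give every well 40 µL of warm, same-day bovine testicular hyaluronidase at 90 U/mL in complete medium, with conditioned medium and vector making up the other 80 µL. Schedule no medium exchange for at least 48 hours. Stay at this final 30 U/mL or below, where added death is unlikely. Supporting data are few, so first check labelling, viability and your imaging endpoint against enzyme-free wells.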